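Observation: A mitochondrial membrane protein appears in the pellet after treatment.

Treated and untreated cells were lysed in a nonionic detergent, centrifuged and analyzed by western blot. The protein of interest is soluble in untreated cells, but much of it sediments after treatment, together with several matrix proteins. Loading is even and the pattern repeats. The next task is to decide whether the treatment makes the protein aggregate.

Action: Sonicate half of each fresh detergent lysate before centrifuging, starting with eight 5-second pulses on ice. Spin it alongside the unsonicated half and compare pellet/(pellet + supernatant).

Reason: Gentle lysis can leave membrane proteins in readily dispersed material that sediments just as reproducibly as resistant aggregates.

Interpretation: A treatment-dependent excess that withstands sonication supports aggregation. Release, with a known matrix aggregate still pelleting, indicates detergent-insoluble but sonication-sensitive material, although it does not establish correct folding. Until you have this comparison, claim only reduced extractability.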